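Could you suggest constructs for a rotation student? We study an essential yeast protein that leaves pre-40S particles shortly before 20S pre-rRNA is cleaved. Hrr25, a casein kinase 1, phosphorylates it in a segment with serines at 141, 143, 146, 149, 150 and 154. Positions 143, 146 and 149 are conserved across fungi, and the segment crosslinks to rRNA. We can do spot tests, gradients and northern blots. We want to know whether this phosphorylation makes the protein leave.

Have the student build partial mutants in the same round as the six-alanine mutant. Your segment touches rRNA, so six substitutions might loosen binding enough for the protein to do its job and leave unphosphorylated. That strain could pass all three of your assays even though a triple mutant jams on the particle.

1. Change 143, 146 and 149 together to alanine. This is the priority, because their conservation and three-residue spacing make them the likeliest Hrr25 targets.
2. Make the alanine pairs 143/146 and 146/149, and the triple plus 150.
3. Make the 141/150/154 alanine mutant to probe what those residues contribute to binding. Make all six too, in case the sites are redundant.
4. Put glutamates at 143, 146 and 149.
5. Shuffle in every allele, confirm protein levels, and run spot tests and gradients beside wild type. Use empty vector as the null control for growth. Calculate the bound fraction as pre-40S signal divided by total signal across the gradient.
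6. Follow the allele with the highest bound fraction, however few changes it carries. Look for 20S accumulation and test whether overexpression slows wild-type cells. The glutamate version should be healthier, although a failed mimic is inconclusive.
7. Phosphorylate wild-type, partial and full mutant proteins with purified Hrr25. Suspect bypass if the six-alanine protein is less phosphorylated than the triple but supports better growth.
8. Test that suspicion by washing particles with increasing salt or depleting Hrr25. A bypass mutant should elute earlier or keep leaving without the kinase.
9. If the defects are slight, combine the partial alleles with a mild mutation in a neighbouring subunit that helps displace your protein.

The evidence for this masking is limited to one protein, with weaker binding inferred, so step 8 is your own check. Whatever happens, a healthy six-alanine strain alone cannot show that phosphorylation is dispensable.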